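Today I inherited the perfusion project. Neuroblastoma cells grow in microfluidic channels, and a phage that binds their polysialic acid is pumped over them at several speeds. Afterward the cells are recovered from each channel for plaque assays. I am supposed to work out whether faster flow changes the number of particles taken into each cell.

Phage stuck outside a cell makes plaques just as internal phage does, so altered binding could masquerade as altered uptake. Perfusing acid could hurt the monolayer yet leave phage attached, and protease would inactivate only some. I'll displace it with 1 mg/mL polysialic acid in warm medium, using three fresh five-minute fills followed by five PBS flushes. For each speed, I'll calculate lysed minus unlysed titer from identically stripped cells. I can't assume this transfers to channels, so I'll verify that the unlysed counts stay comparatively small.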